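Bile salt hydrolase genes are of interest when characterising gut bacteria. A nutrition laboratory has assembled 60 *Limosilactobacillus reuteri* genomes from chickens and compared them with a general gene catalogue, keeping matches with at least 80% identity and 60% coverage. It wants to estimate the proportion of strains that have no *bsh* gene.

A hit requires both carriage and sufficient resemblance to the reference. Ignoring false positives, observed frequency therefore equals true frequency multiplied by sensitivity. Strains of one species usually share similar alleles, so a distant reference can push sensitivity to zero. This probably explains why ABRicate with VFDB at these cutoffs can entirely miss *Yersinia enterocolitica ail* while detecting other genes and *Y. pseudotuberculosis ail*.

It follows that sensitivity needs checking for each gene and species. Before declaring absence, require a hit from a known *L. reuteri bsh* carrier under identical settings, then annotate the assemblies and align candidates to its gene.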